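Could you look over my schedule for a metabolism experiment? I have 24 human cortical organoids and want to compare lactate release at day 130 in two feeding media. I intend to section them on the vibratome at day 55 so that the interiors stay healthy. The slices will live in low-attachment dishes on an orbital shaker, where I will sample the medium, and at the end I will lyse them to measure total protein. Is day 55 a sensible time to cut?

Yes, it is. Cutting ahead causes trouble when slices must later stick to coated glass, because after days or weeks afloat they fail to attach. Yours go from the shaker into lysis buffer, so they never have to stick to anything.

Thin tissue gets more oxygen and nutrients, which limits the dead core that whole organoids often have beyond about 100 days. Section at day 55, divide each organoid's slices between the two media, and keep them in suspension. At day 130, sample the medium and normalise lactate to protein as you planned.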